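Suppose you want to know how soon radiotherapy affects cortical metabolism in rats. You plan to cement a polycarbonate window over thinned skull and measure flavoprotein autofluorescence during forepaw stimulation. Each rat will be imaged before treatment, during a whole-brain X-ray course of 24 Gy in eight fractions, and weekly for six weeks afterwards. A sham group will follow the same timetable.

**1. Would a fading response in irradiated rats alone show that metabolism had changed?**

It would not be enough, because the recorded response also depends on the window. In mice, roughly 30 Gy in ten fractions can degrade the view through Plexiglas cemented to intact skull. That knowledge is anecdotal, and it may or may not apply to rats, polycarbonate or this dose. Shams account for aging and anesthesia, but their windows receive no radiation. Any optical damage from X-rays would therefore be counted as part of the treatment's effect on the brain.

**2. What should you do before the main experiment?**

Imaging during treatment requires an implant already in place, so test that implant.

First, fit a few age-matched rats with the exact plastic and cement you intend to use. After recovery, record visible clarity, reflectance and vessel sharpness, and keep the illumination and camera settings unchanged from then on. Next, randomly assign half to all eight fractions and half to sham sessions with the same anesthesia. Repeat the optical measurements during the course and across all six weeks. Finally, compare the changes between groups to separate radiation effects from ordinary clouding.

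If radiation harms the view, the fallback is to irradiate first and implant afterwards. Use separate randomized controls, matched for animal age and window age. This sacrifices the individual baselines and earliest images.

**3. Is implanting afterwards certain to solve the problem?**

No. Damage to plastic or cement is only one guess at the cause. If X-rays alter the skull or underlying tissue, a fresh window might still give a poorer view, so you must keep comparing its optics with those of controls.

Let the pilot choose. Keep the original timetable if neither group worsens, repair the preparation if both worsen equally, and move to later implantation with continued optical checks if irradiated windows worsen more.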